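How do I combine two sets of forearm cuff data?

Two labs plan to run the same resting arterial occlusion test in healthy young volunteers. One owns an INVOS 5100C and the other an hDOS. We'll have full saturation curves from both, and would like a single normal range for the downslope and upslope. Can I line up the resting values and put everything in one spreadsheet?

Best answer: The thing that jumps out is that pair of oximeters. They sit within a few points of each other at rest, then part company once the cuff goes up. Saturation on the time-domain hDOS drops at something like half the continuous-wave INVOS rate, or less, and comes back more slowly. Shifting a curve vertically leaves its slopes untouched, so your combined range would largely reflect how many people each lab recruited.

Make a range for each device, like this:

1. Agree on one muscle, and fix the probe geometry within each lab.
2. Use separate expectations. The INVOS should fall about 11 points/min. On hDOS, assuming brachioradialis, 2.5 cm spacing and roughly 4 mm of fat, look for a start near 70%, an initial fall around 4 points/min and recovery around 1 point/s.
3. Share a cuff protocol. Three minutes at 50 mmHg over systolic will do, with the finger pulse confirmed absent.
4. If you hope to share any reference value, bring the machines together. Test a few volunteers on both, on the same muscle, 30 minutes apart. Compare first-minute slope, minimum and recovery rate, and share only what agrees within the scatter across volunteers.
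5. Before pooling any readings, align the paired curves in time and plot INVOS minus hDOS against (INVOS + hDOS)/2, from rest through recovery. The average difference can look small even when the disagreement changes with saturation, and no single offset fixes that.
6. Look for flat stretches at 15% or 95%, where this INVOS clips. Don't fall back on overshoot area as a common outcome. It shows no clear device difference, but clipping makes that comparison untrustworthy.

These checks show whether the machines disagree badly, without identifying the reason or the more accurate one. Publish two ranges, each labelled with its device, geometry and muscle.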